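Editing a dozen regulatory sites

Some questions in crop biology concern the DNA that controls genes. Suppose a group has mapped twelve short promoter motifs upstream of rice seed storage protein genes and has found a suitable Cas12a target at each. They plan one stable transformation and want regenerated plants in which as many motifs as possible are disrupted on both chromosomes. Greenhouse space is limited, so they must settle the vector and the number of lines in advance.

The decision that matters most is how the guides are expressed. With twelve to clone, a compact repeat-spacer array is attractive, since Cas12a can cut it into crRNAs unaided. Yet in stable rice such an array can edit poorly, even with its own strong promoter and a ribozyme at each end. The best results come from combining a dedicated Pol II cassette with ribozymes around every crRNA. Neither feature suffices alone. The reason is unknown, so a design must be judged as a whole.

First, place the nuclease and the guides under separate strong Pol II promoters, such as maize ubiquitin. Avoid running the long guide transcript from one U6 promoter.

Second, clone each guide as a hammerhead-crRNA-HDV unit and join the units in tandem by Golden Gate assembly. If the vector becomes too large, encode the nuclease and an array ending in an extra direct repeat on one transcript, and accept less complete editing.

Third, test the choice locally. It rests on few guide sets in rice callus grown at 32 °C, and experience varies among laboratories. Compare candidate designs with identical spacers and at least 30 independent lines each, since a handful reveals only gross failure.

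Fourth, classify every site as wild type, monoallelic, biallelic or chimeric, confirming restriction assays by amplicon sequencing. Rank designs by f, the observed fraction of lines biallelic at every site.

Finally, produce at least ln(0.05)/ln(1-f) lines for a 95% chance of obtaining such a plant. An f of 0.1, for example, calls for 29.

Expect rates to fall as targets multiply. At this scale, even a good construct may leave a typical site short of biallelic in roughly a quarter of lines, and the best plant may miss a site or two. When one site repeatedly lags, suspect its guide before its distance from the promoter.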